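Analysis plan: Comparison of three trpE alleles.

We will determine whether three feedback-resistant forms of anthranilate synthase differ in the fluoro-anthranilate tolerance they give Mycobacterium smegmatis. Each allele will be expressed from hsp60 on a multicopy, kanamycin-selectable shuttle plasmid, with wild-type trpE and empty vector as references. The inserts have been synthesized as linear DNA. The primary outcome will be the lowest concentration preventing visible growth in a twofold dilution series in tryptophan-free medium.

These constructs pair an uninhibited enzyme with a promoter that E. coli also reads. DH5α could therefore reject all three variants while accepting the wild type, even on rich medium and without the partner subunit. A rare surviving clone might be inactive and be misclassified as a weak allele.

Accordingly, directional variant ligations will be desalted and electroporated directly into M. smegmatis prepared in advance. Whole recoveries will be plated on 25 µg/mL kanamycin for three to five days. Background from a vector-only ligation will determine how many colonies undergo junction PCR.

A strain will enter the analysis only after restriction digestion and sequencing confirm its promoter and entire insert. Both checks will use amplicons from the mycobacterium, with no rescue into E. coli. Inhibitory concentrations will be expressed relative to empty vector, which the wild-type construct should match.

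Because toxicity is unproven and we are extrapolating from scant evidence, an aliquot of every ligation will also go into DH5α. Failure confined to variants will suggest counterselection, whereas wild-type failure will prompt checks of the ligation and cells.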